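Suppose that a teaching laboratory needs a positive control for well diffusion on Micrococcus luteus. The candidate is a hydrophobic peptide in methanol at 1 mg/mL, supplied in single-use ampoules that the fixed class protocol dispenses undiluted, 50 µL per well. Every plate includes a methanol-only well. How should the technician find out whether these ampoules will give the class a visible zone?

Inhibition by the solvent is the obvious concern, but the methanol-only well would reveal it.

More interesting is the heavy load of a poorly soluble substance, since such materials sometimes deliver less when more is supplied. A gel film packed with drug nanoparticles can release less than a lightly loaded one, probably because drug precipitates inside it. For unknown reasons, a hydrophobic peptide can inhibit at a few micrograms and leave no zone at 50.

That could happen here, but it misleads only someone who draws conclusions about other doses. The class will use exactly this loading, so a blank disqualifies the ampoules whatever its cause.

The technician should simply rehearse the protocol. Put 50 µL of undiluted solution on each of three plates, using the class's agar, lawn and incubation. Accept the ampoules if all three give clear zones beyond any made by methanol.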